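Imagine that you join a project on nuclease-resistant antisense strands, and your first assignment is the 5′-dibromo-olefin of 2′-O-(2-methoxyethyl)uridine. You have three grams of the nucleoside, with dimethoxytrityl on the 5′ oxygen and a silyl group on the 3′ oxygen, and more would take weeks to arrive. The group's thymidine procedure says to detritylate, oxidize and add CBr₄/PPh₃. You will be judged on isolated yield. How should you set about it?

Keep most of those three grams in the bottle for now. Thymidine tolerates this chemistry with a bare base, but 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine do not. They give extremely low yields and a very polar compound, and you cannot rescue it by heating or waiting. The uracil is probably caught up in a side reaction. For those two, a route with a benzoyl on N3 delivers about 50–55% across oxidation and olefination.

Your sugar is different, so neither the failure nor the cure is a given, and even for those two the benzoyl is only the likely reason for the improvement. So you run a paired pilot.

Take two small portions of your nucleoside. Benzoylate one while the trityl is still on, using 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, for three to four hours at room temperature. Then detritylate both for an hour in 3% trichloroacetic acid in dichloromethane with 3.1 equivalents of triethylsilane. You now have two alcohols that differ only at N3.

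Carry about 0.1 mmol of each forward, side by side, out of the same reagent bottles. Put up a shield and heat each with 2.5–2.6 equivalents of IBX in acetonitrile at 85 °C for two hours. Cool, filter and co-evaporate with anhydrous acetonitrile. Look at both crude products by NMR or LC-MS. Next, for each one, stir two equivalents of CBr₄ with four of PPh₃ in dry dichloromethane for half an hour at 0 °C. Drip in the aldehyde while it is cold, give it two hours at room temperature, and look at the crude products again.

What do you do with the answer? If both flasks fail, investigate the oxidation, moisture, the reagents or the substrate itself before you spend any more. If both succeed, save yourself the protection step. And if only the benzoyl flask gives olefin, benzoylate the main batch and repeat exactly what worked.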